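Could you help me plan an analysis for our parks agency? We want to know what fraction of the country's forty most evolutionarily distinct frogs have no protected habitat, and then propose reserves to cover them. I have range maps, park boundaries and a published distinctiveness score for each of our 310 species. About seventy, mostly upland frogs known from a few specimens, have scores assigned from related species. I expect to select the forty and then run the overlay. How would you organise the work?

Put most of your effort into deciding which forty frogs belong on the list. Your seventy assigned scores are imputed, and since they cluster in the uplands, a shared bias could draw reserves toward or away from that whole region.

1. **Separate the scores.** Flag all seventy, including low scorers, and read how they were produced. For randomly missing amphibians, genus or family averages overshoot by around forty percent, while sharing relatives' scores undershoots by roughly thirty to fifty percent. A hybrid is close on average, with individual errors. Findings are mixed across labs, so check what holds for your frogs instead of applying a correction factor.

2. **Complete the trees.** Use the best-sampled phylogeny to build dated trees with all species in the clade, including those outside your country. PASTIS with MrBayes can supply estimated placements where sequences are lacking.

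3. **Rescore.** For each frog, sum L/n from root to tip, with L the length of a branch and n its number of descendant species. Rank your 310 by their medians across trees.

4. **Compare.** Examine old against new values in each group, above all for newly sequenced frogs. Reassess the imputed species if they alone change. If the rest change too, review dating, sampling and taxonomy.

5. **Run the overlay.** Count how many of the revised forty fall wholly outside parks, divide by forty, and map their ranges as candidate sites.

If new trees are out of reach, search for dependable dates for each imputed frog's split from its closest living relative. A split older than the cutoff score earns it a place, as that branch belongs to it alone. A younger split is not enough to reject it. Report the undecided frogs as unresolved, run the overlay with and without them, and propose first the sites that are needed either way.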